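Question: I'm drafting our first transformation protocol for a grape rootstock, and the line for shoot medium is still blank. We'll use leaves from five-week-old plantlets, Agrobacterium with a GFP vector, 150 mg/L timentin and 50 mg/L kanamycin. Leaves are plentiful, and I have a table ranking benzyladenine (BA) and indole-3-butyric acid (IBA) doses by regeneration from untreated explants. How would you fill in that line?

Best answer: Consider what your table was able to see. It ranks one family of recipes on material that has been through none of your procedure. Processing can change what a material responds to, and the best option afterwards may be one that never appeared in the ranking.

Your explants will have been infected and then kept on antibiotics. In grape, the top medium for untreated leaves can then produce no transgenic shoots at all, and working down your table would only try other amounts of the same compounds. You might spend months that way. In one cultivar, what works is replacing IBA with indole-3-acetic acid (IAA). Nobody can yet explain why such similar auxins differ.

Leave the line blank until you have made a new table from inoculated explants on your selection plates. Use your best basal medium, with BA at 1.5, 2.0, 2.5 and 3.0 mg/L against each auxin at 0.1, 0.2, 0.3, 0.4 and 0.5 mg/L. Don't skip doses, as the useful window may be narrow. Begin around 2.5 BA and 0.4 IAA, though your rootstock may peak elsewhere. Aim for 150 explants per combination, and use it all the way from preculture to shoots. Write in the one with the most independent GFP-positive shoots per inoculated explant.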